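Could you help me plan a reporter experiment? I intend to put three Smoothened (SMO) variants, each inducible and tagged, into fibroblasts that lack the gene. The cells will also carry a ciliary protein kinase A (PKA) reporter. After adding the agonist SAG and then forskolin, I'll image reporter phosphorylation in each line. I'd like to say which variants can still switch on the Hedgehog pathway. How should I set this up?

Add Gli1 mRNA to your measurements, because a low reporter signal doesn't prove activation. In SAG-treated fibroblasts, the SMO pseudosubstrate mutant W622A/R632A/R633A suppresses the forskolin-stimulated reporter yet fails to induce Gli1. Imaging alone would pass it as active.

Take both readouts, with and without SAG, from every variant and from null and wild-type cells. Check that ciliary SMO levels match. For a control with impaired suppression, use A635S, though it may not reach the null level. If SAG-treated wild type looks like null, repair the assay first. If a variant's readouts disagree, try titrating SAG beside wild type.

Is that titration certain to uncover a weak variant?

No. It is the first thing to try, but it hasn't been shown to expose a partial defect. Partial PKA inhibition is only one possible reason for a disagreement. Results also differ between labs, so check the pattern in your own lines.

Credit a variant with activating transcription only if it induces Gli1, and report its reporter suppression as a separate result.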